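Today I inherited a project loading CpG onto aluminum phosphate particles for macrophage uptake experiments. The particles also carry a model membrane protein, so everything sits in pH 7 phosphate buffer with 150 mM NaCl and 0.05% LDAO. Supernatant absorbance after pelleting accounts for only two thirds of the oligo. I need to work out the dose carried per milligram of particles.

I should first incubate and spin particle-free CpG with and without LDAO, then divide the blank-corrected supernatant A260 with detergent by that without. At 0.05%, LDAO can apparently precipitate free CpG, even in clear, neutral saline. Since these negative particles should bind little, I suspect that explains the missing third. My usual particle-free control contains detergent and would suffer too. Reports are mixed, so this check has to decide it for our system. Unless the ratio is one within replicate error, I'll reduce LDAO and retest before calculating any loading.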